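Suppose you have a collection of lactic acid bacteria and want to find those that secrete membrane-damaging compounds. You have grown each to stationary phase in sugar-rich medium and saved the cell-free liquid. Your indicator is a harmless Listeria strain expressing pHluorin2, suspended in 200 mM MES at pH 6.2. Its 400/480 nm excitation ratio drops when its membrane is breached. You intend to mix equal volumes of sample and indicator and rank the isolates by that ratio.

Question 1. Why might the ranking be wrong?

Answer. These cultures can finish at pH 4–4.5 with roughly 100 mM lactate, and the MES cannot be relied on to cope. Fluorescence may fade and both excitation peaks vanish. The reader still returns a ratio, but it no longer reflects membrane integrity, so you can miss producers as well as select non-producers. Acid and lactate together can also kill the indicator, although the same lactate is tolerated near pH 6.

Question 2. How do you obtain readings you can trust?

Answer. First titrate the samples to pH 6.2 with NaOH, accepting 5.5–6.5 for an initial pass. Incubate them 1:1 with the indicator for 30 minutes. Alongside, run sterile medium, 10 µg/mL nisin for complete permeabilization, and neutralized liquid from a known producer and a non-producer.

Collect 520 nm emission at excitations of 400, 440 and 480 nm. For every well, however normal it looks, compute a = (F400 − 2 × F440 + F480)/3200. A positive value means the spectrum dips between the peaks, as it does even in cells permeabilized at pH 6.2. Otherwise the well is invalid, and you must check its pH and repeat it. Compare full excitation scans of faint or marginal wells with the controls. Evidence for peak loss comes from a narrow range of conditions, so also scan your own controls with and without neutralization.

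Question 3. How do you choose isolates from the valid wells?

Answer. With R = F400/F480, percent intact is 100 × (R − Rnisin)/(Rmedium − Rnisin). Shortlist values of 50% or less. To detect inhibitors that leave membranes whole, add one volume of rich broth and compare the four-hour rise in 600 nm absorbance with untreated and antibiotic controls. Finally, confirm candidates with fresh supernatant at exactly pH 6.2, expecting some to drop out. A negative holds only for this indicator, dose and culture condition.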